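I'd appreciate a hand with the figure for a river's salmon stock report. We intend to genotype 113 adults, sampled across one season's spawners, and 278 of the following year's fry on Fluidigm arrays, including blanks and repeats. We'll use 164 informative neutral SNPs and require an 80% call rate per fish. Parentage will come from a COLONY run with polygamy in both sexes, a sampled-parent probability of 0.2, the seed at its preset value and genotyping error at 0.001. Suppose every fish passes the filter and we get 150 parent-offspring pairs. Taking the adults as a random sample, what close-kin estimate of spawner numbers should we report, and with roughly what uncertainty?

The pair count comes from one COLONY run at one seed, and because the search is stochastic, another seed could return different assignments. That matters when markers are too weak to separate competing pedigrees. With 164 informative SNPs, even two fish at the 80% call limit share about 100 or more scored loci, and most will share far more, so true parents should stand well clear of other candidates. A new seed might move a few borderline pairs, but three pairs change the estimate by only 2%, well inside sampling error. You can use the 150.

Each fry has two parents, so the estimate is N = 2 × 113 × 278 / 150 = 419, or **about 420 spawners**. This implies that you sampled 27% of them, comfortably close to your prior of 0.2.

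The usual Poisson approximation gives a coefficient of variation of 1/√150, or about 8%. That is a standard error of roughly 34 fish and an **approximate 95% interval of 360 to 490**. Label that interval as assuming independent pairs. If the fry cluster into a few large families it will be wider, which you can capture by bootstrapping the 113 adults with their offspring counts.

For the report, I would write: "Close-kin mark-recapture gave an estimated 420 spawners (approximate 95% Poisson interval 360 to 490), based on 150 parent-offspring pairs among 113 adults and 278 fry."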